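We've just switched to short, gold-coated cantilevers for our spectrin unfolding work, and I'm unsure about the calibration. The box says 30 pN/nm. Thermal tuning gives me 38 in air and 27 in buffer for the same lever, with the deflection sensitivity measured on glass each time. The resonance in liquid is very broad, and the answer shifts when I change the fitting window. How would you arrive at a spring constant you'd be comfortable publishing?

I'd use the air value, provisionally 38 pN/nm, once it passes an independent check. Stiffness doesn't change on immersion, and the sharp resonance in air is much easier to fit. In buffer, Q is often near 1, so the result depends on the model, background and window. The box value is only nominal.

1. Record the spectrum in air, at least 50 to 100 µm from the surface, after the laser-induced drift has settled. Average several sensitivity measurements on clean glass, using the linear contact region. A 5% sensitivity error becomes 10% in stiffness.
2. Check the software's corrections. For a rectangular lever with a small spot at the end, the combined mode and optical correction to the simple equipartition result is about 0.82. Spot size and position matter more on short levers, and mounting tilt should be corrected for only once.
3. Cross-check with the Sader method, using the frequency and Q in air and the lever's dimensions, with the appropriate shape correction if it isn't rectangular. This needs no deflection sensitivity. Agreement within 10 to 15% is good. If they disagree, suspect the contact slope, since adhesion and friction distort it in air, and favour Sader or get a vibrometer calibration.
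4. In buffer, keep that stiffness and remeasure the sensitivity, because refraction changes the optical path. Allow 20 to 30 minutes for the gold-coated lever to settle, then leave the laser alone.
5. Compare this with the sensitivity inferred from the buffer spectrum using your known stiffness and a model suited to heavy damping. Your whole discrepancy amounts to about 19% in sensitivity, so if it persists with a stable fit, recheck the buffer contact slope.

Calibrate every lever, report the method and corrections, and quote roughly 10 to 15% uncertainty if the checks support it. Collect spectrin data with at least three levers. As a final check, I27 should unfold near 200 pN at 400 to 600 nm/s.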